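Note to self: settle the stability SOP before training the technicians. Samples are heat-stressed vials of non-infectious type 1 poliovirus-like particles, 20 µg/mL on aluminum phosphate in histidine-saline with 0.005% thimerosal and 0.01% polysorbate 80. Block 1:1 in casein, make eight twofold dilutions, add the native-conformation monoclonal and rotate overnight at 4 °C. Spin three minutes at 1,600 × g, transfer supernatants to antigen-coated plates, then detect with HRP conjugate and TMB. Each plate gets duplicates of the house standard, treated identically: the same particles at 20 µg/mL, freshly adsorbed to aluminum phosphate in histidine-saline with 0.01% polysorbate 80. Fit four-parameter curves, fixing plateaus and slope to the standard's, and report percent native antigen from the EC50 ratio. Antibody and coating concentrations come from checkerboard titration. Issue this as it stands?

Let's start with what makes the signal. Native particles capture antibody overnight, we spin them down, and the plate measures the antibody left over. Anything else that lowers plate binding will look like native antigen.

Could the aluminum phosphate capture antibody itself? Casein should limit that, and the standard contains the same adjuvant. Could heating release particles that then escape the spin? They would still occupy antibody in solution, so they should still compete. Polysorbate is matched, and the checkerboard gives us sensible reagent concentrations.

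Thimerosal, though, is present only in the samples, and it is known to damage native poliovirus antigenicity. Damage inside the vial is real instability that we want to measure. But thimerosal is soluble, so it stays in the supernatant and travels onto the plate, at up to 0.0025% after blocking. Ordinary washing should remove it before the HRP arrives, making enzyme inhibition unlikely. Before that wash, however, it sits on the coated antigen, whose native conformation the monoclonal needs. If it damages that coating, less antibody binds and we overestimate native antigen, potentially hiding the loss we are looking for.

Would our curves warn us? Not reliably, because thimerosal dilutes in step with the particles, so its effect could resemble competition. Fixing the plateaus and slope could then turn a distorted curve into a plausible EC50. Still, exposure is dilute and relatively brief, and casein may be protective, so we cannot say that interference will occur.

We should hold the SOP for one check. We run antigen-free formulation, with and without thimerosal, through the whole procedure at all eight dilutions. If both series stay at the antibody-only signal, we issue it unchanged. If thimerosal lowers the signal, we resolve that carryover before training anyone. I am confident this is worth one plate, though unsure whether it will find an effect.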